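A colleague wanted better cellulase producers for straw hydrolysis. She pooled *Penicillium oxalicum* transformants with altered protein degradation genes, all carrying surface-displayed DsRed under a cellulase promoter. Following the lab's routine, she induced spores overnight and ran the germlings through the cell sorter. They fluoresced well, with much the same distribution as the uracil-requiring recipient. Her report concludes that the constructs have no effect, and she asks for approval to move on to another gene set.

The library should stay, because it has not been tested during heavy secretion. Protein degradation probably has little influence on output in a germling, so useful clones could be hidden. Older mycelium will not pass through the nozzle, but its protoplasts will, and they can retain sortable fluorescence even with a surface reporter.

I would repeat the screen as follows, treating the parent identically.

1. Grow fresh spores in minimal medium with 2% glucose for 24 hours at 28 °C.
2. Move one-tenth volume into minimal medium with 2% microcrystalline cellulose and shake at 160 rpm. Follow secreted activity and harvest once it climbs steeply, provisionally at 72 hours. This is the essential change.
3. Digest the hyphae at 30 °C in osmotically stabilized buffer with 10 mg/mL lysing enzymes and 1 mg/mL cellulase until protoplasts are plentiful.
4. Filter away hyphae and cellulose, hold the cells in about 1 M sorbitol, and check that DsRed is still detectable.
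5. At low pressure, look for a bright tail beyond the parent. If there is none, try a later harvest.
6. Sort the brightest cells singly into minimal medium with 2% glucose and 1 M sorbitol. Collect triple the number needed, since roughly two-thirds may die.
7. Regenerate for 96 hours at 28 °C with gentle shaking, then spot 10 µL on potato dextrose agar to sporulate.
8. Measure endoglucanase in flasks around induction day five. Divide by mycelial protein, since leftover cellulose adds to dry weight. Use a marker-matched parent, because the uracil auxotroph may underproduce, and include random transformants to see whether sorting helped.

These conditions come from *Trichoderma reesei* and may need adjusting. The timing explanation is unproven, as is the advantage over random picking. It is also unclear where the remaining fluorescence sits, so she should trust only gains confirmed in the broth.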